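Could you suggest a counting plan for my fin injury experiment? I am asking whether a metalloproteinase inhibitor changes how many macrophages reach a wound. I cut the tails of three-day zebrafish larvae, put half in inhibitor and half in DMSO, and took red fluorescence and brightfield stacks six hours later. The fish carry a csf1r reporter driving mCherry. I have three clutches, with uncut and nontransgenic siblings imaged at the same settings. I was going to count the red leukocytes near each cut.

Your existing images are suitable, and a direct count is the right approach. Red counts become misleading with mpeg1:mCherry (gl23), because that line also marks some of the neutrophils arriving at tail wounds. Those experiments need mpx:GFP to identify the extra cells. Your mCherry is driven by csf1r, which is not known to label those neutrophils, so you have no reason to make another cross or subtract anything for them.

1. Code the filenames so that the scorer cannot tell which larvae received inhibitor.
2. Check that every stack spans the full thickness of the tail. Apply the same exclusion rules for incomplete stacks and misplaced cuts to both groups.
3. Estimate background from the nontransgenic siblings, choose a detection threshold and hold it constant across treatments.
4. Draw the counting region on the brightfield image, from the end of the caudal vascular loop to the cut edge.
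5. Leave out pigment cells, as is routine with csf1r reporters. Your uncut siblings will help you recognize their flattened shape and superficial position.
6. Move through the slices and mark each remaining red cell body once. Use depth to separate neighbors that merge in a projection.
7. Record one macrophage total for each larva, together with its clutch.
8. Decode the files and plot the individual totals by treatment and clutch. Compare the groups with a count model, such as negative binomial regression with treatment and clutch as terms.
9. Report the ratio of inhibitor to DMSO counts with its confidence interval, and state the reporter, region and timepoint.

If the treated larvae have reliably lower totals, you can read that as fewer macrophages at the wound at six hours.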